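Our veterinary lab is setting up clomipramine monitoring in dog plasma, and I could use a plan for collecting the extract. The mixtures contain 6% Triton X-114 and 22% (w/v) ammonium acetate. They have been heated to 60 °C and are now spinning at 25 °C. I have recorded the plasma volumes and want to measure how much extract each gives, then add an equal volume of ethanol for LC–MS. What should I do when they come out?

The natural move is to decant and measure what stays, but at your salt level the surfactant may be sandwiched between aqueous layers. Pouring would leave the salty lower one, exaggerating the extract volume and diluting the drug. Layer order is not assured in dog plasma, so inspect a tube first. If the viscous band is in the middle, pour off the top, put a microsyringe tip at the very bottom, and slowly remove the liquid there. Only then measure the extract and add its equal volume of ethanol.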